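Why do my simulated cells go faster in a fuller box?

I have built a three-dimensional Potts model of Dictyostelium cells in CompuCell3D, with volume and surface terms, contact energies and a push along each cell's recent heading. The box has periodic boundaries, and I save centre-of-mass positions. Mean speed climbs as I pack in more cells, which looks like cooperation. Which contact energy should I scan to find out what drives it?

A Potts cell is only a collection of voxels sharing an ID, and volume and surface terms do not require them to touch. A pushed cell can therefore break up and slip through neighbours that ought to stop it, while its centre of mass traces a convincing path. Rule that out before scanning anything.

Save the full lattice and view crowded runs with one colour per ID. Count each cell's connected pieces in three dimensions, joining across periodic faces, since slices can mislead. Plot the fraction of split cells against packing.

The decisive test is to rerun every packing with a connectivity constraint and everything else unchanged. The curve may turn downward. Since the constraint rejects moves, check that a lone cell still crawls realistically, retune if needed, and repeat over plausible pushes and contact energies. The affected parameter range is not established.

If the gain vanishes with the splitting, treat it as an artefact. If it survives in whole cells, remove adhesion and the other terms one by one to find its source.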